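Dual-energy CT identifies materials by comparing their attenuation at two X-ray energies. Its correction for body size is built for iodine, whose signal ratio changes more with size than calcium's does. Applied to calcium in an abdomen, it overcorrects.

Similarly, inhibitor doses that stop respiration in human cancer cells can leave mouse melanoma cells respiring, possibly because a binding site differs. Both settings preserve a property of the original subject that the new one lacks.

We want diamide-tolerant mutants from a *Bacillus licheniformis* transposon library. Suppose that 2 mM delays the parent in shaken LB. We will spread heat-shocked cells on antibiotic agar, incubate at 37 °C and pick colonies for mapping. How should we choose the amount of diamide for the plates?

The shaken culture corresponds to iodine or the human cells, and the plate is the new subject. What the broth figure probably preserves is a crowd's ability to use up diamide, which isolated cells lack. Unlike the inhibitor dose, it would then be too high, and useful mutants would be lost.

In heat-shocked *B. subtilis* libraries, diamide blocks colonies far below the 2 mM that delays broth growth. About 200 µM selects, 100 µM allows satellites, and 400 µM leaves plates bare for 40 hours. For *B. licheniformis* this is only a suspicion, so test fresh plates at 0, 50, 100, 200, 300 and 400 µM under the intended screening conditions. Look for discrete, satellite-free colonies at 40 hours, shifting the range if necessary.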